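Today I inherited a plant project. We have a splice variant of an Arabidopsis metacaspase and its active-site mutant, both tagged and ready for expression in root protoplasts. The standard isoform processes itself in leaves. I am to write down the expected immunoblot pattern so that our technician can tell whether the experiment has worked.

I cannot promise an intact mutant. The mutation abolishes only self-processing, root proteases may still cut the protein, and this variant need not behave like the leaf isoform. I will describe two acceptable outcomes: a largely uncut mutant, or similar full-length bands and fragments in both lanes.

We will compare fragment signal as a share of fragment plus full-length signal. Loss of fragments in the mutant implicates its own activity, no change suggests other enzymes, and a partial decrease suggests both. Matching lanes could hide very different activities, so I will also request a substrate assay.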